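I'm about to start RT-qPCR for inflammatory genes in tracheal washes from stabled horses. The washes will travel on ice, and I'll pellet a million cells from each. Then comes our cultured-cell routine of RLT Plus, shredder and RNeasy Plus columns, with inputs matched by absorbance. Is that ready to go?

You're borrowing a lysis step from easily opened material. Protective coats differ, and a standard treatment can leave some sealed against the next reagent. Nematode larvae show this: for unknown reasons, a digestion that lets antibodies into one strain leaves another impermeable.

Your washes will contain walled bacteria. In human sputum, bacterial DNA gets past the eliminator column, probably because the bacteria survive lysis. I suspect the same here, which would overstate your RNA by a different amount in each horse.

Pilot a split sample first. Vortex half in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin briefly, and put the supernatant through the eliminator. In sputum this can leave bacterial DNA undetectable, avoiding damaging rounds of DNase. Compare both halves by universal bacterial PCR without reverse transcription, alongside a water control. If it works for horses, the beaten half should lose the band.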